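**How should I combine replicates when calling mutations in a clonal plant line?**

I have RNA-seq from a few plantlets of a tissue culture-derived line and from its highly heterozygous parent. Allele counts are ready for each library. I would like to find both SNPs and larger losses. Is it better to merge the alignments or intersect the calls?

**Best answer:** Intersect for point markers, but do neither for large losses. Your plantlets may carry different deletions or mixtures of cells. Merging can make a lost allele look present, and intersecting can remove a deletion that most of the line has.

Take sites heterozygous in all parental samples and plot allele loss for each plantlet separately. Keep runs supported by neighboring genes, even if they are partial or confined to one sample. Verify the alleles and copy number in DNA. Then test dozens of plants and several tissues against the parent to see how widespread each loss is.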